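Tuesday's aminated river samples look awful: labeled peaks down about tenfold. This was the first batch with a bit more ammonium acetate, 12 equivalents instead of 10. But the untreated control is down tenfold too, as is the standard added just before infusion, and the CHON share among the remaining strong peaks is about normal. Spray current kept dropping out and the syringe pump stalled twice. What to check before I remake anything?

Check the infusion line for a partial blockage, most likely at the emitter. The untreated control and the standard fell equally, so the loss comes after the chemistry, and a stalling pump with unstable spray points to back pressure. The extra two equivalents are very unlikely to matter, so keep the samples cold and don't remake them.

With the high voltage off, disconnect the line at the source and pump clean solvent at your usual rate. If it flows freely, flush the emitter with water, then 50:50 methanol and water, or replace it. If it still stalls, work back through the tubing, union and any filter. A stall with only the syringe attached means a sticky plunger or a pump fault. Purge bubbles and check for leaks as you reconnect.

Next, infuse the standard in clean solvent and compare it with a good day's run. You want several minutes of steady spray, with total ion current varying by less than about 10%. If flow is steady but signal stays low, check the emitter position and voltage connection, then clean the ion transfer capillary.

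Once the standard recovers, rerun the control and one aminated sample, spinning them first at about 10,000 g for five minutes to remove particles. If only those remain weak, suspect salt suppression and desalt an aliquot before rerunning the batch.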